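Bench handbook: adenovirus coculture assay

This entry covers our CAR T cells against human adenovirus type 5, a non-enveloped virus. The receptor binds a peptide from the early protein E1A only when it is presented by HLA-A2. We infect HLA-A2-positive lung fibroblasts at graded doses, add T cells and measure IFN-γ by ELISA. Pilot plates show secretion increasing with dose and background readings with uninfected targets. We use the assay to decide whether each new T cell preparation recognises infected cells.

Free virions can confuse a cytokine assay when they carry the CAR's antigen on their surface, as happens with envelope glycoproteins. Here the antigen is a peptide bound to HLA-A2 on a cell membrane, and adenovirus particles have neither a membrane nor HLA. Virion-only wells are therefore unnecessary, and the standard coculture answers the question.

1. Seed equal numbers of fibroblasts in triplicate wells for each condition. Unequal target numbers would change the amount of antigen independently of infection.

2. Infect at the established doses and keep a mock-infected set. The mock wells reveal any reaction to healthy fibroblasts.

3. At the usual coculture time, check viability and stain spare wells for E1A and surface HLA-A2. These checks help explain a weak response caused by poor infection, cell loss or reduced HLA display.

4. Replace the medium and add 50,000 T cells per well. Record the CAR-positive fraction, because it affects comparisons between preparations.

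5. Run irrelevant-CAR and non-transduced cells from the same donor at every dose. Many donors have natural adenovirus-specific T cells, and these wells measure their contribution.

6. Include T cells in medium alone and with anti-CD3/CD28. The former show spontaneous secretion, while the latter confirm that the cells can respond.

7. Harvest supernatants at 24 hours and run the ELISA. Dilute and repeat any sample above the standard curve, since saturation flattens the dose response.

8. Plot IFN-γ against infection dose for each T cell population, showing the replicates so that variation is visible.

If secretion rises with dose and clearly exceeds the mock and T cell controls, record that the preparation recognises infected cells. Add a lysis assay if you also need to claim killing, which an ELISA does not measure.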